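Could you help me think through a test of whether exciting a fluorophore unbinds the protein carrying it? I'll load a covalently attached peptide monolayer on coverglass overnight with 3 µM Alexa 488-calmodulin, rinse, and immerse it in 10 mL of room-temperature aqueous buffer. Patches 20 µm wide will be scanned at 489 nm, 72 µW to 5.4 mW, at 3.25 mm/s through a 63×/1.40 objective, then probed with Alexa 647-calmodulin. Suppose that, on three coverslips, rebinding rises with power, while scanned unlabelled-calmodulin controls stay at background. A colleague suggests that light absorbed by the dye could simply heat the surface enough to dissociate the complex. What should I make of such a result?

The unlabelled control shows that the dye is needed, but dye heating would give that pattern too, so your colleague's idea needs an estimate.

A protein monolayer absorbs very little light. At roughly 10¹² to 10¹³ dyes per cm², a focus of 0.2 µm radius contains about 1,000 to 10,000 dyes. Each can cycle only once every few nanoseconds, so even at 5.4 mW they absorb at most about a microwatt altogether, and much of that leaves as fluorescence. Water and glass conduct heat away from so small a spot within about a microsecond, giving a local rise of roughly a degree or less. At 3.25 mm/s, that lasts about 0.1 ms per pass and does not appreciably accumulate. Thermally releasing a complex that survives rinsing, in so short a time, would take vastly more heat.

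Heating is therefore far too small to explain the result. You can read it as power-dependent unbinding caused by exciting the attached fluorophore, most likely through photochemistry, leaving peptide sites able to bind fresh calmodulin.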